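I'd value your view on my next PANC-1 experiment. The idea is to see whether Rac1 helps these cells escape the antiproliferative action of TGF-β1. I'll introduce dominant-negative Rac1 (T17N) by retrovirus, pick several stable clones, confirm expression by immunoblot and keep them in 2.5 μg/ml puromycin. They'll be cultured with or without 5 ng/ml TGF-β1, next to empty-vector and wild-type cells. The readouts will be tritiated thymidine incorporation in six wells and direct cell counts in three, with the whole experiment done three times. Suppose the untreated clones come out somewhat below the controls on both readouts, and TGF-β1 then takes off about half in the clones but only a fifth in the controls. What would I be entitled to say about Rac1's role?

I'll start with the thymidine, which must enter the cell, be phosphorylated, compete with the internal pool and end up in harvested DNA. Rac1 inhibition or TGF-β1 could alter uptake or pool size without altering division. But that would have to explain a thirty-point gap in inhibition, and it wouldn't produce the same gap in cell counts, so I can set it aside.

Next I follow the cells, since anything that dies or detaches disappears from both readouts. Rac1 supports adhesion and survival, so could treated clones simply be washing away? Getting from 80% to 50% of untreated values would require losing nearly two fifths of them specifically after treatment. That should be conspicuous, and PANC-1 cells are firmly adherent, so I think it unlikely, though I'd glance at the medium before harvesting.

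Finally, each number is divided by its own untreated value. The clones' lower baseline therefore doesn't itself create the larger percentage drop, and slower growth would, if anything, shrink the difference in counts over a fixed period. Agreement among several clones, set against empty-vector cells, also argues against a quirk of selection.

I'd say you can conclude that dominant-negative Rac1 modestly reduces basal proliferation and sensitises PANC-1 cells to growth inhibition by TGF-β1, supporting a role for endogenous Rac1 in opposing that response. Because T17N ties up exchange factors that can serve related GTPases, Rac1 knockdown would sharpen the attribution. These readouts don't establish where the two pathways intersect.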